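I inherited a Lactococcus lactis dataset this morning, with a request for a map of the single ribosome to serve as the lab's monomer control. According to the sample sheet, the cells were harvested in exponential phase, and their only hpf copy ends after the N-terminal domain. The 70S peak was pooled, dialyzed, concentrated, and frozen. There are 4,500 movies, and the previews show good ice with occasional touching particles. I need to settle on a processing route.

A 70S peak tells me how ribosomes sedimented, which need not be how they end up on the grid. Full-length long-form hibernation promoting factor (HPF) dimerizes through its C-terminal domain. A ribosome carrying it has a spare binding domain and can probably capture a vacant ribosome after fractionation. That mechanism is inferred, but with wild-type Lactococcus I would allow for plenty of real dimers. I would hand-count dimers and monomers, calculate 2D/(2D+M), and check for a repeated 30S–30S contact.

Does that apply here? The only HPF in these cells stops after the N-terminal domain. It may still bind a ribosome, but it has no dimerization domain with which to link two. Dialysis and concentration cannot supply one. This is a suitable monomer control, and I can read the occasional touching particles as chance neighbors. I will take the ordinary route.

1. I will motion-correct the movies, estimate the contrast transfer function, and reject images with heavy drift, contamination, or poor fits.
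2. I will autopick individual ribosomes at roughly 250 Å diameter, checking on a few micrographs that the picks are centered.
3. I will extract binned particles in a box sized for one ribosome with a generous margin, then remove junk by 2D classification.
4. I will generate an initial model and use 3D classification to separate intact 70S particles from free subunits and to sort conformations.
5. I will re-extract the best class at full sampling and refine it, adding a soft 30S mask if that subunit is blurred.
6. I will report resolution from independent half-maps at a Fourier shell correlation of 0.143 and inspect the local resolution.

There is no need for manual pair picking or another control strain. I will record the genotype alongside the map, since the same assumption would be unsafe for a wild-type preparation.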